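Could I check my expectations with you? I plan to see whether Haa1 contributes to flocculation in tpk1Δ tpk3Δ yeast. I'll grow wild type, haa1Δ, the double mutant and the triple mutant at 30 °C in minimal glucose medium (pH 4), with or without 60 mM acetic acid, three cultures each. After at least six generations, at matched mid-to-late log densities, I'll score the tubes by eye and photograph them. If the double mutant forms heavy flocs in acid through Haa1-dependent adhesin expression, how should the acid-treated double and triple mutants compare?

Your tubes will report clumping and settling from any cause, so the question is whether something besides adhesins could create or hide a difference between these strains.

The main candidate is acid sensitivity. At pH 4, about 85% of the acetic acid is undissociated and able to enter cells, and strains lacking Haa1 adapt more slowly. A stalled triple mutant could look free of flocs simply because it had few cells, while damaged cells might stick together nonspecifically. To mislead you, though, the culture would have to be much thinner or largely dead when scored. Six generations means at least a 64-fold expansion, so casualties of the initial shock will be a small minority, and matching density in log phase removes the difference in cell number. The acid-treated haa1Δ single mutant will also show whether that stress causes clumping by itself.

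Flocs can also distort the optical density you use for matching. A modest mismatch is unlikely to turn heavy flocculation into an even suspension, and you can avoid it by dispersing an aliquot in EDTA before reading. Dispersal would also distinguish calcium-dependent flocs from cells that have failed to separate after division.

If your hypothesis holds, the acid-treated double mutant should show obvious flocs that settle quickly and leave clearer medium, while the triple mutant should stay much more evenly turbid, with few or smaller flocs. Any residual clumping would reflect Haa1-independent adhesion. If Haa1 made no contribution, both would flocculate about equally. Your design can distinguish those outcomes, although flocculation alone will not identify the adhesin. Allow the haa1Δ strains extra time to reach density, and photograph every tube at the same interval after mixing.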